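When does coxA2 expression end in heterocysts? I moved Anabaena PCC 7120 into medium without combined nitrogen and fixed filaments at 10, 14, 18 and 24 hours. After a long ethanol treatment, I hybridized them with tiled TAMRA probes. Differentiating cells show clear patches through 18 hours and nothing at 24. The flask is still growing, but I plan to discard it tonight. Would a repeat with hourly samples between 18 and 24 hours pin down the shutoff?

**Best answer:** Keep the flask and fix more near 48 hours. Heterocysts can go blank about a day after step-down and label again by two days. The fresh envelope probably resists permeabilization and then loosens with age, so your hourly series might only time the loss of probe entry.

In the repeat, retain your early points and add 30, 36, 42 and 48 hours, since nobody can yet tell you when recovery begins.

Don't dismiss late positives as a new round of proheterocysts. Classify cells with the probe channel hidden. Reduced pigment fluorescence marks a proheterocyst, while a mature heterocyst also has a thick envelope in brightfield. Then report the labeled fraction of each class at every time.

Before claiming shutoff, hybridize the 24-hour material with a ribosomal RNA probe and measure coxA2 by RT-qPCR. Heterocysts lacking even ribosomal signal, in a culture still containing the transcript, point to failed access.

These timings rest on one strain and protocol, and the envelope explanation is inferred. Cells that regain signal may also be only an aging subset.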